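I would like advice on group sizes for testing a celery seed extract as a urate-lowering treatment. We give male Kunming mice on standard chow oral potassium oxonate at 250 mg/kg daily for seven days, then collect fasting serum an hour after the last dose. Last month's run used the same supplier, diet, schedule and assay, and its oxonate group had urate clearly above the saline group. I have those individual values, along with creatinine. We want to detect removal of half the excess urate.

You can use an ordinary power calculation.

Trouble arises when the expected rise is borrowed from injections or another unmatched protocol. In ICR mice on standard chow, even 1.5 g/kg orally twice daily for one to three days can leave urate near saline values at four hours, and adding inosine brings it to only about 120 µM. However, you have already measured a rise with your own regimen and sampling time. That serves as your pilot, and you have no reason to add a precursor.

Set the target difference, d, to half the gap between last month's oxonate and saline means. Take s as the standard deviation of the oxonate group. For 80% power at a two-sided 5% level, you need about 16 × (s/d)² mice per group. Round up and allow for losses.

Randomize to saline, oxonate plus vehicle, oxonate plus extract and oxonate plus allopurinol. Keep measuring creatinine, since this regimen can injure the kidneys. Responses differ among laboratories, so use the concurrent saline group to verify the rise as usual.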